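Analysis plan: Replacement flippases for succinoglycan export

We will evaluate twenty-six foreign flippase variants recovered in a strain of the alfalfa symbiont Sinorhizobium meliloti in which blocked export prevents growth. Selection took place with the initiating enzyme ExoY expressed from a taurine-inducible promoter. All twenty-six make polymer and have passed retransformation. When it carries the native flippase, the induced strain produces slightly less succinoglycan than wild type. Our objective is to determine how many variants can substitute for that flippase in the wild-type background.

The primary endpoint will be growth with exoY under its own promoter. We will not infer this from the similar yields, since output through a fully active flippase does not reveal the minimum activity that keeps cells alive. Failure of a majority is a realistic outcome.

Each variant will occupy the native flippase locus, using the resident promoter and ribosome-binding site. An inducible native copy elsewhere will stay on throughout construction so that suppressors gain no advantage.

From serial dilutions, we will calculate plating efficiency as colony-forming units without inducer divided by those with inducer. This ratio and colony size will be compared with native and unmutated foreign controls. Apparent successes will count only if growth and polymer production persist after deletion of the inducible copy.

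Secondary measures will be cell shape and polymer per cell mass, relative to wild type and the selection strain with its native flippase. These will flag marginal function but exempt no variant from testing. We will report a separate rescue total for each background.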